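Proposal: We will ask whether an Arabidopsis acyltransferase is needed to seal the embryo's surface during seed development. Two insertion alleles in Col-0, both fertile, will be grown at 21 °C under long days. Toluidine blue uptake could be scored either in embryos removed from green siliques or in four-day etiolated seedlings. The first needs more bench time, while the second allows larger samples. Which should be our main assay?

Review: The seedling option measures a structure well after the period that the claim concerns. Anything that fails in the interval is then liable to be blamed on the original construction. Here the interval includes germination and rapid expansion, which may strain a weak cuticle. Whatever the reason, a mutant can have leaky seedlings although its embryos stain like wild type, so you could assign this enzyme an embryonic role in sealing that it lacks.

Choose the embryos, and keep seedlings as supporting evidence. Mark flowers as they open, and dissect all genotypes in parallel when the embryos fill the seed but have not dried. Establish that age with a wild-type series, because normal embryos only begin excluding dye around mid torpedo, well after their cuticle looks continuous. Confirm that both alleles have reached the same stage. Stain uninjured embryos for one minute in 0.05% toluidine blue with 0.4% Tween 20, rinse five times, and claim an embryonic defect only if the mutants take up more dye than wild type.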